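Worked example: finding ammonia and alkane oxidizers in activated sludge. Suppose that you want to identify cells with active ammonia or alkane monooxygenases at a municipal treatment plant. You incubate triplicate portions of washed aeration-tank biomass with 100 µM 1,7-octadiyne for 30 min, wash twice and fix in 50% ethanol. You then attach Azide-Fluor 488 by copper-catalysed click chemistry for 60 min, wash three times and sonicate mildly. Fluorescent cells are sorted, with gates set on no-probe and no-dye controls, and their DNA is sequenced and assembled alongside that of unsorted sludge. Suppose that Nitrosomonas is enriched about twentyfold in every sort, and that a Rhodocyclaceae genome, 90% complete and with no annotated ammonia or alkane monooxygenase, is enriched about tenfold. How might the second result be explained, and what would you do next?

The likeliest explanation is that the Rhodocyclaceae cells live attached to Nitrosomonas and were sorted with it. The main alternative is that they have a probe-reactive monooxygenase that was missed in assembly or annotation. The next step is to image labelled sludge and sorted particles with FISH probes for both organisms.

Nitrosomonas grows in tight microcolonies that mild sonication does not fully disperse, and one bright cluster carries its unlabelled companions into the collection tube. Some activated probe may also escape the enzyme and label immediate neighbours. Either route would give reproducible enrichment somewhat below that of Nitrosomonas. Still, roughly a tenth of the genome is missing, plasmids often fail to bin, and some members of this family do oxidize hydrocarbons.

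Some Rhodocyclaceae also fix nitrogen, and nitrogenase acts on alkynes, so could that be the target? It would have to be active in this sludge and retain the probe through fixation and washing. Nitrogenase reduces alkynes and releases the products, whereas labelling depends on oxidation to a reactive intermediate that binds covalently. It is also repressed by fixed nitrogen and sensitive to oxygen, both of which an aeration tank supplies. It is not a credible cause of tenfold enrichment.

In the images, dark Rhodocyclaceae cells attached to bright Nitrosomonas would indicate co-sorting, while fluorescence only next to those colonies would suggest transfer of activated probe. Cells that are bright well away from any ammonia oxidizer in intact flocs would point to an enzyme of their own. In that case, search the genome and unbinned contigs for divergent monooxygenases, and repeat the sort with allylthiourea to suppress bacterial ammonia monooxygenase. A passenger should lose its enrichment along with Nitrosomonas, whereas a cell labelled by its own di-iron monooxygenase should keep it.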